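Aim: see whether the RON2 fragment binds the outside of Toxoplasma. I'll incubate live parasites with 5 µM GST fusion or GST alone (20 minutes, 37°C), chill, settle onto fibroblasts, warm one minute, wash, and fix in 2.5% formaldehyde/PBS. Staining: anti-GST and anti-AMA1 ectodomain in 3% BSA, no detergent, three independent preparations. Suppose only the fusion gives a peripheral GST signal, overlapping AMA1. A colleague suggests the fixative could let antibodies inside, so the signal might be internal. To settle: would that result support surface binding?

The order of additions matters here. The fusion meets the parasites while they are alive, and unbound protein is washed away before fixation. GST alone is about 26 kDa, so neither it nor the fusion should cross an intact plasma membrane. The parasite also has no GST tag of its own for the antibody to find.

Could formaldehyde let some antibody in? It can make membranes somewhat leaky, although 2.5% without detergent generally leaves most parasites inaccessible. Even a leak would only reveal fusion that was already inside. For that to explain the result, live parasites would have to take up substantial amounts in about 20 minutes and arrange it just beneath their membrane. Endocytosed protein would instead appear as internal puncta, and damaged parasites would tend to fill diffusely. Nonspecific uptake or internal antibody cross-reaction should also appear with GST alone, which receives the same fixation and staining.

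The AMA1 pattern fits as well. Much of that protein is stored in micronemes, so free antibody access would give strong internal apical staining, whereas a peripheral outline is what secreted, surface AMA1 produces.

Fixation therefore offers no credible alternative explanation, and the protocol can stay as written. A fusion-specific peripheral signal overlapping AMA1 in all three preparations would support binding of the RON2 fragment to the outside of the parasite.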